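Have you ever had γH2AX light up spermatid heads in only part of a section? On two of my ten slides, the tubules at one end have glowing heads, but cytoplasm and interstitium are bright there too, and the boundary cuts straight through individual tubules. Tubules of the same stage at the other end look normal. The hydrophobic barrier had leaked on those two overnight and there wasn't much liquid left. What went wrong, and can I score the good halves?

Those ends almost certainly dried out during the overnight incubation. Drying concentrates antibody and sticks it nonspecifically to the tissue, which explains the bright cytoplasm and interstitium. A boundary cutting through tubules fits the edge of a receding puddle.

You can score the good halves for clearly positive or negative cells, provided they match your eight intact slides. Check that background is comparable, pachytene sex bodies are crisp and spermatids show the expected pattern for their stage. Draw the exclusion using interstitial background, leave a margin of two or three tubule diameters, and record it before scoring. For intensity measurements or faint foci, stain adjacent sections instead, because the wet ends may also have seen a different antibody concentration. Do the same if too few tubules of the right stages remain. Extra washing rarely rescues dried areas.

Next time, draw the barrier on dry glass and let it set while keeping the tissue wet. Test it with buffer, then cover the section generously, usually with 100 to 200 µl of antibody. Incubate at 4 °C in a level, sealed box with wet paper. Detergent washes can weaken the pen line, so inspect it just before adding the primary. If leaks continue, lay a piece of Parafilm over the solution to keep it spread.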